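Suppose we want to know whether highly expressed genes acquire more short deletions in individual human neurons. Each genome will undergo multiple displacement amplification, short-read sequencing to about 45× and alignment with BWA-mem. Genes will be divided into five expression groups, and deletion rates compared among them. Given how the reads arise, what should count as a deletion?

A deletion occupies one homolog, so ideally every spanning read bearing that homolog's SNP allele shows it. But reads pass through imperfect amplification and alignment, and demanding unanimity lets one exception veto a real event. About 30% of phaseable germline deletions fail this way; the somatic fraction is undetermined. Forgiving one reference-looking read on that homolog rescues around half, but also passes more artifacts. It follows that each neuron needs a support threshold holding estimated false discoveries below 10%. Compare both rules on your cells' known germline deletions, and adopt this pairing if recovery improves substantially.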